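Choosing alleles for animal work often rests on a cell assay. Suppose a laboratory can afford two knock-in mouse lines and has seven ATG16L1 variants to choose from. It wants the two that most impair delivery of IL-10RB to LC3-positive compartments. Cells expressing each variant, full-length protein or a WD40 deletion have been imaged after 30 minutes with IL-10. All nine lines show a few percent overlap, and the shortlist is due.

These scores cannot support a shortlist. IL-10RB probably meets LC3 so briefly that even normal delivery looks like background. Repeat the imaging after pretreatment with 75–100 nM bafilomycin A1 for one to two hours, keeping it present during IL-10 stimulation. Slower turnover should expose the overlap. Although the drug blocks WD40-dependent LC3 lipidation driven by the V-ATPase, this readout survives it. Evidence on timing and subtle variants is thin, so first confirm that the controls separate clearly. Only then choose alleles, using the lowest values of (variant − deletion)/(full-length − deletion).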